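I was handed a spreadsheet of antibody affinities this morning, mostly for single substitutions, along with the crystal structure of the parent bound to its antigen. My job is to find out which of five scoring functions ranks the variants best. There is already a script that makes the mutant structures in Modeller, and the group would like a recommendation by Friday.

What would that script actually let me measure? Each function sees only modeled coordinates, so I'd be grading it jointly with Modeller. A close template, minimization, side-chain repair and averaging can all leave shared errors behind, perhaps hiding half a score's correlation. That estimate rests on little evidence, so I'll check it here. I'll make twenty models of the parent and each variant in Rosetta as well as Modeller, with matching template and minimization, and correlate average scores with RT ln Kd. Friday's recommendation will name a builder and score, verified on reserved variants.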